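How often does a mutant differ only in the way its label says? Two things I've read make me doubtful.

Cells with a little truncated DNMT1 are treated as simply weak at maintaining DNA methylation. Yet drugs against histone-modifying enzymes wake their silent genes without removing any methylation, probably because the damaged enzyme also fails to gather other silencing proteins. A screener could misclassify those drugs.

Likewise, bacteria may never yield a tidy deletion of a gene that shares its transcript with essential ones. The gene looks necessary for life, when the edit has possibly just starved the cell of its neighbours' products. In each case, a side effect of the alteration is attributed to the advertised defect.

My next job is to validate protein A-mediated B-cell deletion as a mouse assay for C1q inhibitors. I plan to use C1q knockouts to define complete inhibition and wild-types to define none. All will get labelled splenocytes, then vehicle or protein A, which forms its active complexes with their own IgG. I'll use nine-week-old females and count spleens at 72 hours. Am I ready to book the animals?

My benchmark assumes that a permanent deletion removes exactly one thing, and any extra loss would enlarge it. The extra loss here, corresponding to the silencing partners or neighbouring genes, may be suitable antibody. If the knockouts make poorer complexes, I'll mistake that for a window of C1q dependence, then reject good inhibitors for failing to reproduce it.

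So I must first see whether the window exists when both genotypes receive the same IgG. Normalising to total IgG won't serve, because some subclasses support deletion fully and others undetectably. I'll add challenged and vehicle groups given 1 mg of polyclonal human IgG, all from one bottle, intraperitoneally 24 hours before transfer, and put a confidence interval on the genotype gap. I expect it to close, although that wouldn't prove their antibodies abnormal. Unless a gap remains with IgG supplied, I won't use this as a C1q assay.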